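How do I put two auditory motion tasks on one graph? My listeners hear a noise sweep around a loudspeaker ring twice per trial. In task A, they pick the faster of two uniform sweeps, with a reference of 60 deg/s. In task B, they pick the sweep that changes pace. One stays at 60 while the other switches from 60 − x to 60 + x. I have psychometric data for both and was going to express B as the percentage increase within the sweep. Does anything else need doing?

Use x/60 for B, which is how far the ending speed exceeds the reference, as a fraction of it. Graph that alongside (test − 60)/60 for A, at matched percent correct.

Your percentage increase is based on 2x/(60 − x). But listeners need not hear the switch, since they can compare the sweeps' beginnings or endings, which differ by x. Using 2x makes equally good hearing look about 1.4 to 2 times poorer, depending on strategy, and your smaller denominator widens the gap. Keep 2x as a clearly marked supplement.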